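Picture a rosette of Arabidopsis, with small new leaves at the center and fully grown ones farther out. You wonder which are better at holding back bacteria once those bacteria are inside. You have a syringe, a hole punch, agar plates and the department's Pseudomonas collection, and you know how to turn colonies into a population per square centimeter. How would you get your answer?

Most of you would reach for wild-type DC3000 and, if the counts matched, call the leaves equally resistant. But that bacterium interferes with what you are measuring. Its coronatine switches on jasmonate signaling and turns down salicylic acid defenses, even after your syringe has carried it past the stomata. That is probably why a real advantage in mature leaves can vanish entirely.

So put a coronatine-deficient mutant beside its parent, and rest your main comparison on the mutant. Infiltrate each at OD600 0.0002 into both ages on the same plants, verify equal starting counts, and count again at 48 hours. For each strain, take the young mean log count minus the mature one, attach a confidence interval, and test whether age interacts with strain. A positive gap with the mutant and almost none with the parent tells you that mature leaves have resistance the parent defeats.

Not every lab sees this, so try it in three independent experiments of your own before relying on it.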